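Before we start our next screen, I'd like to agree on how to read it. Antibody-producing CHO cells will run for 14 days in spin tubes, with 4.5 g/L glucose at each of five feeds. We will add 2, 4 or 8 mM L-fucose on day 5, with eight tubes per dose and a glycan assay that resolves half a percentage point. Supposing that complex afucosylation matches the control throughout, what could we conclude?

A null usually raises doubts about statistical power, but eight replicates and so precise an assay should reveal any useful shift. Consider instead how little of the test compound there is next to a similar compound that keeps being added. A scarce substrate may be swamped in such company, and replication is no defense, because every replicate is swamped equally.

Your feeds total 125 mM glucose, so even the highest fucose dose is only about 6% of the sugar fed. A flat result could therefore understate what fucose can do, and calling it ineffective might cost you a workable way to control afucosylation.

You could conclude only that fucose was inactive as a single bolus of up to 8 mM with full glucose feeding. A sugar can fail that test and succeed when it forms a substantial portion of the feed itself. You couldn't blame glucose competition either, as the evidence leaves ratio entangled with dose and timing. Nor do all laboratories see the benefit, so you need to try it in your own cells.

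Before dropping fucose, exchange 8, 17, 33 and 67% of the glucose mass for it at all five feeds. One third works out to 1.5 g/L fucose plus 3 g/L glucose. Keep untreated controls, verify that glucose never runs out, and measure titer, which can fall at high fractions. Also give some tubes 1.5 g/L fucose plus the full 4.5 g/L glucose at each feed. If both regimens work equally, credit dose or schedule. If the exchange works better, the glucose supply matters too, and you should keep dosing by fraction.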